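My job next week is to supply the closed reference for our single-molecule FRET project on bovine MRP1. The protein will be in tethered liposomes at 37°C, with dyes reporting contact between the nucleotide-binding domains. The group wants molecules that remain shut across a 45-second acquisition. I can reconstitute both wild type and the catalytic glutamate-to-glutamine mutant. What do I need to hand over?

Traces can sit at high FRET most of the time while every molecule repeatedly opens and recloses. So I need lifetimes as well as a histogram. Tethered in detergent at room temperature, this mutant lasts about half a minute per closure, no better than wild type. Its behavior in warm membranes is unknown, so I must measure it.

I'll set up mutant, untrapped wild-type and vanadate-treated wild-type chambers. Each will contain 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 during imaging, with 1 mM orthovanadate in the last. Vanadate raises MRP1's closed fraction, but I can't assume it extends the dwells.

I'll try 300 ms frames with gentle excitation and photostabilized dyes, checking that traces cover several untrapped dwells. Bleaching gets its own measurement so I can correct the lifetimes. I'll report molecules that never close without fitting them.

Anything mostly open is out, and anything closed with ordinary dwells is just a peak marker. I'll hand over a trap only if it clearly beats untrapped wild type and lasts through our acquisition.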